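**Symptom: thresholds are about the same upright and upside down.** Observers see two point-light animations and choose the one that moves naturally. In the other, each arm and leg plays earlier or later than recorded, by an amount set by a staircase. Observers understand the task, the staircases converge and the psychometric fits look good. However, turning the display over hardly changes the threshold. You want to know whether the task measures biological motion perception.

Equal thresholds tend to arise when the scrambled figure keeps its limbs intact. It probably still looks human, so inversion degrades both alternatives alike, even in observers who perceive biological motion.

**Remedy: desynchronize the joints inside each limb.**

1. For both alternatives, omit the head and randomly pick three limbs of three joints each.
2. Choose target and scrambled segments independently, each of duration S, about 1.5 seconds, with spare recording at both ends.
3. At scrambling strength k, draw three offsets uniformly between −kS/2 and +kS/2.
4. Give these same offsets to every limb's three joints, reshuffling for each limb. Show each joint at time t plus its offset.
5. Run separate staircases on k for each orientation, inverting both alternatives together, and fit 75 percent correct thresholds.

Expect inversion to roughly double the threshold. Keep a control with one of the three offsets per whole limb, where it should change little. If the schemes differ even when inverted, look for low-level cues or unmatched scrambling. Support comes only from two-person fights with limited-lifetime dots, so pilot both schemes with other displays.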